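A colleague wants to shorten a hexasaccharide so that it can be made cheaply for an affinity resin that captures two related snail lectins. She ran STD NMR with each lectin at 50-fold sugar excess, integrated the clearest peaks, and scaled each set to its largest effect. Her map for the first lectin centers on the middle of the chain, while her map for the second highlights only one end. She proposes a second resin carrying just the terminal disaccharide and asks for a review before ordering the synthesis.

Hold the order until we know why the middle residues are absent from the second map. Protons in a binding site can undergo large shift changes, and exchange with the free state can then broaden them beyond detection, even with this much excess sugar. Picking the clearest peaks discards those protons, and scaling promotes whatever remains to 100%. The proposed disaccharide could therefore lack a residue that the lectin needs.

I recommend the following work for each lectin.

1. Acquire a spectrum of the hexasaccharide alone, matching buffer, temperature and field. Label any signal that is already broad as undetermined.
2. Lay this over the mixture's off-resonance spectrum, and inspect a version without a relaxation filter, since filters suppress broad peaks. Check the height and width of all assigned signals, especially those never integrated. This step decides whether the map can be used.
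3. If nothing broadens markedly and selectively, keep the usual calculation, (I_off − I_on)/I_off, scaled to the strongest proton.
4. If certain protons become severely broad only with lectin, withdraw that map. Draw them as probably involved, and enter their STD as unmeasurable. Use another symbol for surviving protons with clear STD. Build-up slopes will not restore the lost signals.
5. Interpret the two symbols together. Broadening in the middle and STD at the end would suggest that both regions participate, perhaps in alternative binding registers. Only residues that stay sharp and lack STD qualify as "no contact detected."
6. Compare the lectins numerically only if both pass the overlay. Otherwise, describe their differences in words.

Because an exchange mechanism would still be an inference, see whether extra sugar or a competitor narrows the lines, and whether temperature changes them. Uniform broadening would instead call for checking shimming, viscosity and aggregation.

For the resin, retain residues implicated by either observation. Treat sharp residues without STD as the first candidates for removal, and confirm that the shortened sugar binds.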